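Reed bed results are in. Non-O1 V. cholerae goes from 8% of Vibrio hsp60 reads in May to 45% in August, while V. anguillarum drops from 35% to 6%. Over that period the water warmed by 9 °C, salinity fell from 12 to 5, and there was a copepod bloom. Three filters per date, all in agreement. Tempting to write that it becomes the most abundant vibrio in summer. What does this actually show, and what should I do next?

Your data show a consistent shift toward V. cholerae in the share of Vibrio reads, but not yet that it is the most abundant species. It tends to be overrepresented, possibly through primer affinity and having hsp60 on both chromosomes. Depending on your primers and the other species, 45% of reads could be only a quarter to a third of cells, and all three filters would share that bias. Nor do shares give numbers. If total Vibrio increased sixfold, for example, V. anguillarum would have held roughly steady.

For now, write: "Non-O1 V. cholerae rose from 8% to 45% of Vibrio hsp60 reads between May and August, coinciding with warming, freshening and a copepod bloom. These percentages probably overestimate its share of cells." All three changes could favor it, but they came together, so you can't separate their effects.

Next, I would do the following.

1. Run qPCR or digital PCR on your existing extracts for total Vibrio and V. cholerae (ompW), checking for inhibition and reporting copies per liter. This is the quickest test of your claim.

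2. Extract and sequence even and uneven mixes of counted cells of your main species to see whether bias could change their ranking. Simply halving V. cholerae reads isn't a reliable correction.

3. Confirm the non-O1 label with O1 and O139 assays, plus ctxA, if you haven't already. Neither serogroup nor toxigenicity can be read from hsp60.

4. Sample every week or two next season, separating plankton from water and counting copepods. Use several locations, since replicate filters mainly show local repeatability.

If you need the cause, use microcosms crossing both temperatures and both salinities, with and without copepods.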